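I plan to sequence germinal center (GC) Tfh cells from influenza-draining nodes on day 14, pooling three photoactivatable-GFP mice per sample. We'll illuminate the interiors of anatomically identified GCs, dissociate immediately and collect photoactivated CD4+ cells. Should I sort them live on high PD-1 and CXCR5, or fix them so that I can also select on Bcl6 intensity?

Naming cells from a marker pair goes wrong when another population in the sample shares it. Resident staphylococci, for instance, can pass for a strain given to mice because routine typing matches both.

Your equivalent would be PD-1^hi CXCR5^hi cells that arise before GCs, with intermediate Bcl6, and get mistaken for the much brighter mature GC-Tfh. Reports on this are mixed, so check it if you ever sample earlier. But that mistake requires the gate to be your only evidence of GC residence. Your photoactivation selects cells by their position inside an existing GC.

Sort live, taking the photoactivated CD4+ PD-1^hi CXCR5^hi cells, and prepare the RNA as usual.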